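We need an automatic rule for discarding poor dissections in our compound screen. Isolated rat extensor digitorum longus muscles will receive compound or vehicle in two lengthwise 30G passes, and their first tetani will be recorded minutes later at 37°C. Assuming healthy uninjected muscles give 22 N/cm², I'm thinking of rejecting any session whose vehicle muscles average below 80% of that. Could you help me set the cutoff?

Two such needle passes reduce this muscle's maximal specific force by around 30%, whether or not fluid goes in. Well-dissected vehicle muscles will therefore average about 15.4 N/cm², and your cutoff of 17.6 would reject most good sessions.

Include time-matched untreated muscles to judge dissection, and needle-only muscles to track what injection costs. Score compounds against identically injected vehicle. Keep 17.6 N/cm² for the untreated group, and set the vehicle cutoff at 0.8 × 0.7 × 22, or about 12.3 N/cm².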